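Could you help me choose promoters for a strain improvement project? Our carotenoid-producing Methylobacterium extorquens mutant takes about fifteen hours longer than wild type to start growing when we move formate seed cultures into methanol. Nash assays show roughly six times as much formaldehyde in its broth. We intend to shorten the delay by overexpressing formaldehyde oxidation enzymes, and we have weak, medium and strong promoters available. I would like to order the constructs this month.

First find out whether the cells contain excess formaldehyde. A mutant that loses metabolites too readily can give your broth readings while staying viable and normal inside. Your constructs would then target a buildup that does not exist.

1. Switch mutant and wild type to methanol at an OD600 near 0.2, so that stalled cultures yield usable pellets. Allow over 5 mL per sample. Match lanthanides, which can cut internal peaks about threefold.
2. Sample every two to three hours throughout the delay, recording OD600 and colony counts. Wild type also spikes briefly, and internal peaks can come hours before external ones.
3. Immediately spin 5 mL at 16,000 × g. Remove all the broth and save it for Nash and formate assays.
4. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Pilot the volume so that wild type clearly exceeds the blank.
5. Bead-beat five times for one minute, with two minutes on ice after each round, and spin out debris.
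6. Incubate triplicate 50 µL portions with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Add a fixed volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM standards.
7. Calculate internal concentration as lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume from microscopy). Check spike recovery, and estimate carryover as leftover broth volume × broth concentration.

If internal formaldehyde exceeds wild type's while colony counts fall, your promoter series is worth building, especially if methanol consumption also pauses. If the pool is normal and counts hold while formaldehyde and formate collect outside, investigate carbon loss first. These interpretations rest on correlations in a few mutants, so check whether any construct actually shortens the lag.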